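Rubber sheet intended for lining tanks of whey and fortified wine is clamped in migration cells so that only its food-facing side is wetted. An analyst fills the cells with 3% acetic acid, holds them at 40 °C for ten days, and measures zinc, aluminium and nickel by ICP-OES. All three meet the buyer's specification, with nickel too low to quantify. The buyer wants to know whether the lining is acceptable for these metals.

**1. Has the analyst shown that nickel release will be low in service?**

No, the finding covers only acidic, aqueous foods. Which liquid extracts most depends on the element and the rubber's recipe. Nickel that cannot be quantified in acid can appear at tens of micrograms per litre in 50% ethanol, and lead can behave similarly. Wetting a single face gives no protection against this.

**2. What work would answer the buyer?**

Mount fresh sheet in replicate cells containing 50% ethanol, keeping the area, volume, time and temperature unchanged. Include blank cells. Remove the ethanol and restore the volume before measurement, then verify that quantification limits in each liquid lie below the specification. Add lead in both liquids, using ICP-MS if ICP-OES is too insensitive. The lining passes only if max(acid result, ethanol result) meets the limit for every element.

**3. Could ethanol simply replace acid next time?**

It could not, because acid generally draws out more zinc and aluminium, and from some rubbers more lead. The evidence is too thin to predict the direction from polymer type, so check each new formulation in both.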